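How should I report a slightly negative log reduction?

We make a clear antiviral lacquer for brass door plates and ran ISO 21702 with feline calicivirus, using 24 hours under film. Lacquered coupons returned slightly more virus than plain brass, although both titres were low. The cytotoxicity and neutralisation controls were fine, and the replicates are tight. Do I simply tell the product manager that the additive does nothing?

That verdict would confuse failing to beat brass with doing nothing. Copper alloys can inactivate many viruses, and if your reference loses several logs by itself, an active lacquer can score zero or less. Your cytotoxicity and neutralisation controls do not test for that.

First look at how much virus survived on plain brass. A fall much greater than one log, or a titre close to the detection limit, calls for another run. See whether you even met the standard's minimum recovery for incubated controls.

In the new run, add three or more empty sterile plastic dishes, although ISO does not ask for them. Give them the same inoculum, film, incubation and recovery as the coupons. Also wash off extra plain coupons straight after inoculation.

Work out mean log₁₀ titres per cm², calling the immediate wash U₀, plastic P, plain brass U and lacquered brass C. Then U₀ − P is ordinary decay, P − U is the brass's contribution, P − C is the lacquered plate's activity, and U − C is the standard score. Report all four.

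If brass and plastic agree well above the detection limit, your standard score stands. If both are nearly empty, cut the contact time.

If brass is far below plastic, try brief drying. Pipette 75 µL onto 2.5 cm coupons of each kind and onto plastic, leave them uncovered in the safety cabinet until dry (around three hours), then recover and titrate. You can assign U − C to the lacquer only if U stays close to P. Support for this approach comes from one steel filter material, and brass may well remain active, so check it with your virus.

Tell your manager that P − C is a nonstandard figure, which may include exposed brass and virus that stuck to the surface. The lacquered plate could prove active and still be worse than bare brass.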